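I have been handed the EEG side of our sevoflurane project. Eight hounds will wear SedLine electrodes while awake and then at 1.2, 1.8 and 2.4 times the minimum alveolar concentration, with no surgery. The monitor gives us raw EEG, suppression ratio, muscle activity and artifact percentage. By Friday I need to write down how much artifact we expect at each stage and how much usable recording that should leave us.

My first thought is that stiller dogs give cleaner recordings, but I need to predict movement and suppression separately. I expect moderate artifact awake and almost none during continuous anesthetic EEG. At the top dose, SedLine may flag the flattened trace even in a motionless dog.

I cannot promise a number there. Average artifact during heavy suppression can far exceed the awake level with sevoflurane, yet fall below it with isoflurane or propofol. That difference is unexplained and the evidence is thin, so I need a pilot recording. Low artifact will not prove that suppression is absent, either.

Above all, I must not discard epochs on artifact alone, or I could lose the deepest periods. I will read the raw trace beside suppression ratio and muscle activity. A nearly flat trace with quiet muscles and acceptable impedance stays in and prompts a check of dose and blood pressure. High muscle activity suggests movement, and poor impedance suggests an electrode fault.

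I will summarize each dog before averaging, report losses per stage, and show results with and without exclusions.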